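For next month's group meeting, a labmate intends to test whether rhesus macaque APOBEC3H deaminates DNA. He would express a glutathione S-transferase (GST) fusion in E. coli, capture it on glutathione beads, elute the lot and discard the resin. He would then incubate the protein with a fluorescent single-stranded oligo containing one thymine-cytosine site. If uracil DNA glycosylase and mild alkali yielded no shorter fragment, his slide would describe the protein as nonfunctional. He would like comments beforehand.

The readout is suitable, but he should keep half of the loaded resin. Human APOBEC3H haplotype I, made as a GST fusion in Sf9 cells, edits DNA on glutathione beads and gives no detectable editing after elution. That finding cannot simply be transferred to a macaque protein from bacteria. Should his behave similarly, however, he would be discarding his only active material.

I would have him elute the other half and equalize enzyme amounts using a stained gel, improving the recovery first if the eluate is sparse. Both fractions should be tested together in the same buffer with 100 nM oligo, starting with two hours at 37°C. He should do this on purification day, because the bound human fusion loses activity in the refrigerator. He also needs beads carrying a catalytically dead mutant to reveal contaminating activity, and a uracil oligo to show that cleavage works.

Two negative fractions would call for checking the buffer, preparation and detection before writing that slide. Otherwise, he should continue with the eluate if it edits, or with fresh beads if they alone do.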